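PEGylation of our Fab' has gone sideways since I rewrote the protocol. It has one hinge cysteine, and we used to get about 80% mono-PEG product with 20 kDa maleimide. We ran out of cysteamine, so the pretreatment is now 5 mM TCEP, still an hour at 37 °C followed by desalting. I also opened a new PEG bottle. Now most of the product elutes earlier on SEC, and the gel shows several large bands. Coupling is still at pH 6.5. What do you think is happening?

My best bet is that the TCEP is reducing the disulfide between the heavy and light chains as well as freeing the hinge cysteine. It is a much stronger reductant than cysteamine, and 5 mM for an hour at 37 °C can easily leave you with three thiols per Fab'. The chains stay associated in solution, so the multiply PEGylated protein elutes earlier on SEC, then separates into different PEGylated chains in SDS.

The new PEG is the second suspect, since bifunctional contamination could link two Fab' molecules. Check that the label says monofunctional, methoxy and 20 kDa. Your coupling pH is fine.

The quickest test is to cap some reduced, desalted Fab' with 10 to 20 mM N-ethylmaleimide and run a nonreducing gel. Intact Fab' runs near 50 kDa, while overreduced material runs near 25 kDa. Cap before adding SDS or heating, because disulfide scrambling can give the same split. Ellman's assay should show about one thiol per Fab', although residual TCEP inflates the reading. If both look right, compare the new PEG with another lot on the same protein.

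The surest fix is to reorder cysteamine and return to your old conditions. Meanwhile, try 1, 1.5, 2 and 3 molar equivalents of TCEP per Fab' for 60 to 90 minutes at room temperature with 2 mM EDTA. For scale, 5 mg/mL Fab' is about 100 µM, so 5 mM would be 50 equivalents. Desalt, couple immediately at your usual PEG ratio, and choose the condition giving the most mono-PEG product with little free light chain.

If none is selective enough, reduce, desalt and let the interchain bond reform in air near pH 7 without EDTA, following recovery and hinge dimer formation by gel before coupling. The extra PEG on your existing batches cannot usefully be removed, but cation exchange with a shallow salt gradient may recover the mono-PEG fraction.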